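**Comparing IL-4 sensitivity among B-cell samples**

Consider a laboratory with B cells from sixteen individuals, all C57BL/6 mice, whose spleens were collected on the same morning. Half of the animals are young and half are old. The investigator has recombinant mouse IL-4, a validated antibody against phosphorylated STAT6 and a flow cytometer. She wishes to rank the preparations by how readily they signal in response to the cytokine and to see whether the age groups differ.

Early STAT6 phosphorylation shows that a receptor has begun to signal, which does not always mean that its target genes will follow. In human donors, variable amounts of the truncated receptor IL-13Rα1-LOR1a can preserve pSTAT6 while suppressing later responses. Functional rankings of people are therefore better based on next-day CD23 induction over a parallel untreated culture.

These cells come from mice, which do not have that human isoform. Their B cells receive IL-4 through IL-4Rα paired with the common gamma chain, and the investigator is asking about signaling itself. The standard phosphorylation assay is appropriate, and it proceeds as follows.

1. Check viability, adjust all preparations to the same density, and rest them in medium at 37 °C for about an hour.
2. Distribute each preparation into duplicate wells for an IL-4 dilution series and an unstimulated control. Put young and old samples on every plate.
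3. Stimulate for 30 minutes, staggering additions so that every well receives the same exposure.
4. Fix promptly with formaldehyde, wash, and permeabilize with ice-cold methanol.
5. Wash again and stain for pSTAT6 and a B-cell marker, using antibodies that work after methanol treatment.
6. Acquire all samples with the same settings, gate on single B cells, and subtract each animal's unstimulated median pSTAT6 fluorescence from its stimulated values.
7. Fit a dose-response curve for each animal. Rank sensitivity by EC50, with the lowest first, and report the maximal signal separately.
8. Compare log EC50 between the age groups, treating each mouse as one observation.

Consistent timing and a dose range that spans the whole curve matter most. A single saturating dose can conceal differences in sensitivity, and uneven delays before fixation can create false ones. With those controlled, the pSTAT6 ranking answers the question as posed.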